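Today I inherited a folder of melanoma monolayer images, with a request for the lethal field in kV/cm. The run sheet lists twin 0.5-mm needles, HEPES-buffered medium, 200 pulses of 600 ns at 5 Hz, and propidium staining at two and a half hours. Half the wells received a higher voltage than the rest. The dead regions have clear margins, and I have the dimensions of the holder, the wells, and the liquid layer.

Can I take these margins at face value? I would hesitate with unipolar pulses of around 100 µs or more, because a lethal train can cover a narrow cathode in bubbles and make the calculated field unreliable. But the sheet says 600 ns, comfortably within the range of 10 µs or less where twin thin needles serve. The staining also came after time for resealing and well before overnight repopulation could pull the margins inward. I have no reason to change the electrodes or repeat the work.

I'll model the setup at 1 V and extract the field 5 µm above the floor. On each image, I'll take the distance r from the anode center to the margin, square to the line connecting the needles. Applied voltage times the field per volt at r gives my answer.

Not every lab gets consistent results this way, so I'll see whether the two voltage groups agree. Then I'll send the number, labeled as a monolayer threshold for this pulse duration, count, and rate.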